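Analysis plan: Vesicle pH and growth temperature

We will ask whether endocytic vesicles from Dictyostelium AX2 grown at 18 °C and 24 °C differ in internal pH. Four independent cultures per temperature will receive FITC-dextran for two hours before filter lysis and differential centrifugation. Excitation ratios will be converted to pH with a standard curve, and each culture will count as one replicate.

The comparison will include only vesicles kept throughout in 210 mM sucrose, 20 mM HEPES, 6 mM K₂SO₄, 6 mM NaCl, 1 mM MgCl₂ and 1 mM dithiothreitol, adjusted to pH 7.3 with Tris. Conventional KCl media exceed the approximate 25 mM monovalent ion level above which these vesicles can aggregate and alkalinize, potentially erasing a real temperature effect. We will assay promptly and will not rely on ATP to recover lost acidity. Because support for this limit is inconsistent across laboratories, a pilot will assess pH and aggregation over increasing salt at constant osmolarity.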